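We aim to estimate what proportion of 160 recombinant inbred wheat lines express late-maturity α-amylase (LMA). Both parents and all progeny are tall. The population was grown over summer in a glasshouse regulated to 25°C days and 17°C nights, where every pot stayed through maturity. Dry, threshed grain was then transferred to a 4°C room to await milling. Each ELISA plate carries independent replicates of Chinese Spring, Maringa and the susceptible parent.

The conventional analysis derives a boundary from the tall resistant standards, and its weakness appears in summer cool-shock screens. Chilling warm-grown plants during grain filling can induce LMA despite their resistant 7B alleles, so the boundary rises and susceptible lines are missed. Such screens need negatives like Hartog and Janz, shown to remain low in the same run.

Here, the only cold exposure was storage of dry, mature grain, which cannot induce LMA. The developing grain was never shocked, and susceptible tall lines need no shock to express the trait. We will therefore follow the conventional analysis.

1. We will inspect each plate for low standards and a distinctly higher susceptible parent. Results with these standards are not uniform across laboratories, so this local check is required.
2. We will compute the boundary as m + 3s, where m and s are the mean and standard deviation of log optical density for Chinese Spring and Maringa.
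3. We will report the proportion of lines above it, with a confidence interval, and reassay borderline samples to assess this working boundary.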